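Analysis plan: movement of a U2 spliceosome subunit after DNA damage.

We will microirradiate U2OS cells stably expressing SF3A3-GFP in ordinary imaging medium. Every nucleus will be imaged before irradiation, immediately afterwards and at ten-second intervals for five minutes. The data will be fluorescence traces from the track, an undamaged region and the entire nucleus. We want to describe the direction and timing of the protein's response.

Choice of conditions. Untreated cells can mislead when a tagged splicing factor seems to do nothing. Stable SNRPA1-GFP in U2OS cells shows little or no stripe until transcription or splicing is inhibited, which is why a flat trace calls for an hour of DRB or spliceostatin A. Our protein is SF3A3-GFP. Although it also belongs to U2, it responds clearly without drugs by leaving the track, and inhibitors only deepen that loss. Untreated cells therefore answer our question.

Measurement. We will note each nucleus's starting brightness, subtract background and compute R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]. Dividing by the nuclear signal corrects for overall fading during the movie. The same calculation on undamaged regions will define the noise. Cells expressing GFP alone will receive identical irradiation, to show any dip caused by the laser bleaching the tag.

Reporting. A fall below one that exceeds the noise and any GFP-only dip will be scored as exclusion. We will report its onset and depth from the untreated line, with no inhibitor groups added.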